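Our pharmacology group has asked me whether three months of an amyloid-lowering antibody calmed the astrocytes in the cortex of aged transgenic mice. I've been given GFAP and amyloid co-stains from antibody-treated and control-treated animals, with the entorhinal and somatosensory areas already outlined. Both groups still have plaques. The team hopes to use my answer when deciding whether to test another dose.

What would less GFAP actually mean here? It could reflect smaller reactive clusters around plaques, or fading GFAP in the astrocytes between them. Equally, recovery between plaques could conceal shrinking clusters. Total coverage alone can't separate these possibilities.

I'll make one mask per image at a common threshold, measure it, then filter out the small objects and measure it again. A minimum of 1400 µm² is my opening guess, to be adjusted on pilot cortex images until clusters remain and most isolated cells disappear. It gets locked before I compare treatments.

Pooling each animal's sections, I'll express the unfiltered and filtered areas as percentages of region area. The team will get both total and clustered coverage for each cortical area, since they may head in opposite directions.

If the antibody changed plaque burden, I'll also divide clustered coverage by plaque load, remembering that a smaller denominator alone raises that ratio.

Labs don't agree on whether the two measures diverge, so I'll verify our result against the original images and with slightly different cutoffs.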